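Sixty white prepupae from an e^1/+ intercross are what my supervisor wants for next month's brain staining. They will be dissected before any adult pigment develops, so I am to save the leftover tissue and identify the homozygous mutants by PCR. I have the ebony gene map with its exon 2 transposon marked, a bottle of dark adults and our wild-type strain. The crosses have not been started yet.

First I will amplify across the marked site in those dark adults. If their band matches wild type, as can happen with e^1, the assay would miss my homozygotes, and a transposon primer would not rescue it. Other labs' findings are mixed, so our bottle needs its own test. If it fails, I will use e^11, which has no detectable Ebony protein despite increased mRNA. After locating its deletion of about 500 bp, I will flank it, expecting 850 bp to become roughly 350 bp, and check that known heterozygotes give both.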